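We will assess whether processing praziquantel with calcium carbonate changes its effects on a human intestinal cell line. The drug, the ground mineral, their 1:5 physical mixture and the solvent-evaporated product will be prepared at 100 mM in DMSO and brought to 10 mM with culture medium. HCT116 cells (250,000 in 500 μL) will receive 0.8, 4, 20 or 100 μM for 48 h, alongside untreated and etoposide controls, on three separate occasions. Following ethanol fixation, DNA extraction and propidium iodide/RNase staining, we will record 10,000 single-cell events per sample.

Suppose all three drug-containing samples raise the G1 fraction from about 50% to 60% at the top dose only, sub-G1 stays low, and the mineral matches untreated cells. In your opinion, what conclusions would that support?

The obvious reading is that praziquantel causes modest G1 accumulation at 100 μM, with little apoptotic DNA fragmentation, and that processing it with calcium carbonate makes no detectable difference.

The solvent could undo this if enough reached the cells, since DMSO at around 1% or more can slow growth and increase G1, and the effect appears only where DMSO is highest. However, going from 100 mM to 100 μM is a thousandfold dilution, leaving 0.1% DMSO, which HCT116 cells ordinarily tolerate well for 48 h. The mineral sample also carries the same solvent and matches untreated cells, so DMSO does not explain the shift.

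The straightforward reading therefore holds, provided the ten-point rise is consistent across the three experiments. The effect belongs to praziquantel, appears somewhere above 20 μM and by 100 μM, and is similar whether the drug is alone, mixed or processed. The mineral has no detectable effect, and processing adds no cell-cycle disturbance or sub-G1 death in this line over these doses.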